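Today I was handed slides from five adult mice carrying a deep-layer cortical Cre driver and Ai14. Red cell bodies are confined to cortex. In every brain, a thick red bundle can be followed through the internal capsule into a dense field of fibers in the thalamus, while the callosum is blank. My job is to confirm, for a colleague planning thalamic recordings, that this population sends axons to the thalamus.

These images arise because Cre switches on tdTomato, which fills axons and shows best where many run together. Sparse fibers can go unseen, so if I had to declare a pathway absent, I would want strong viral labeling from one hemisphere and a search of the target. But I am being asked about the dense projection that I can already follow from source to destination. Overlooked faint axons could not undo that observation. I will photograph the route in each mouse and confirm the thalamic projection from these slides.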